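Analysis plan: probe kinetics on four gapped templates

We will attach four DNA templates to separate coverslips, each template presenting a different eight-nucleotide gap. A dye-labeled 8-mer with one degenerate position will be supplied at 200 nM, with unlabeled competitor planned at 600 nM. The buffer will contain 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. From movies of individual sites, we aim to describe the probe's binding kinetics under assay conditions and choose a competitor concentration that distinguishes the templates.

We will measure dwell time directly at each competitor concentration, including zero and 600 nM. Each template will receive separate titrations of its matched competitor and a single-mismatch competitor, all in the assay buffer.

Fixing dwell at its competitor-free value would assume that competitors act only on unoccupied gaps. In this type of system, excess matched competitor can also markedly reduce the measured dwell, despite having no designed toehold, and a fixed value would then be an overestimate. Because the evidence is limited and differs between laboratories, we will establish what happens on our own templates.

Each dwell distribution will be fitted, with two exponentials where necessary. We will plot τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) against concentration, taking a₁ and a₂ as the shares of events in the two components.

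Event frequency and localization totals will be tabulated separately. Totals depend on both frequency and duration, so their decline will not count as proof of blocking alone. Recordings at shorter exposure will test for overlooked brief events, and each series will close without competitor to test for loss of sites.

For template identification, we will start from the planned threefold excess and adopt the concentration giving the greatest contrast between matched and mismatched competitors. The competitor yielding the fewest localizations will be called the match.

We will not assign a mechanism to any shortening. Active displacement and prevention of rapid, unresolved rebinding are both possible, and neither is settled. If shortening appears, no dwell, including that at zero competitor, will be presented as an intrinsic lifetime.

Where binding decreases and dwell stays constant, we will use a blocking model within the tested range. Where dwell decreases, our kinetic description will use the value measured at the adopted concentration.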